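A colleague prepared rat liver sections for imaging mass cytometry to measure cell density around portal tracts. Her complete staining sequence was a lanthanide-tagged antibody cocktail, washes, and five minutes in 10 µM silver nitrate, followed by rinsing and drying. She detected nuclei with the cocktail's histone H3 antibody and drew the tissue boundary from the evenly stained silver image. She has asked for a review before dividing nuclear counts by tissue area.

Her approach is reasonable. Silver counterstaining becomes a concern when it follows an iridium DNA intercalator, because the two can form flakes that contaminate both images and imitate nuclei. On such sections, silver should be omitted and the outline taken from other markers.

Her nuclear signal comes from an H3 antibody, and the sections never received iridium, so those mixed deposits cannot form. She can keep the silver boundary, make the usual visual check of her segmentation, and divide the counts by the measured area. Nothing here calls for restaining.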